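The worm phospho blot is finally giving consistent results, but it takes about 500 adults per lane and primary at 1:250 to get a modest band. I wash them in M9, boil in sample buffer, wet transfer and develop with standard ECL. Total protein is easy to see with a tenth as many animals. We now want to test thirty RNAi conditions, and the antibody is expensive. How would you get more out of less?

I'd change the detection first. A high-sensitivity ECL substrate often gives ten times the signal or more, without disturbing a preparation that finally works. Make one large control lysate, load the equivalent of 250, 100 and 50 worms, and test the primary at 1:250, 1:500 and 1:1,000 overnight at 4°C. Dilute the secondary as the substrate instructions direct, often to about 1:100,000, or background will eat up the gain. Use 5% BSA in TBST if you currently use milk.

Next, make sure you aren't losing phosphate during harvest. The strong total signal may just reflect a better antibody or low occupancy, but long M9 washes leave worms starved and hypoxic, which can alter signalling. Keep washing to a few minutes, remove nearly all the liquid and snap freeze. Add hot sample buffer containing phosphatase inhibitors, boil immediately and sonicate briefly. Run this beside your usual preparation.

Include an unheated extract of the same worms too. Most sites tolerate boiling, but hot SDS extraction can occasionally lose a phospho signal while sparing total protein, even with inhibitors present. Bead-beat a frozen pellet in cold 1% Triton lysis buffer or 8 M urea, with protease and phosphatase inhibitors, and add sample buffer without heating. Switch only if phospho relative to total clearly improves.

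To save antibody, use narrow wells, which concentrate each band, and cut the membrane to a strip around your target. Thirty conditions plus controls fit on three 15-well gels, and each strip needs only 1 to 2 ml in a sealed pouch. At 1:1,000, that is 3 to 6 µl of antibody per replicate. Diluted primary can often be reused several times if refrigerated with 0.02% azide, though I'd use fresh for confirming hits.

If the band is still weak, try 0.2 µm PVDF for a small target, or a commercial signal-enhancing diluent. Immunoprecipitation helps when background is limiting, but it costs more worms, is laborious for thirty samples and may not recover signal lost during extraction.

For the screen, put an empty-vector control on every gel and normalise phospho to total, measured on a separate blot with a small fraction of each lysate. Choose a load at which half the control signal is still clearly measurable, so that you can see decreases, and note any RNAi that delays development or causes sterility, since missing embryos can change the ratio.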